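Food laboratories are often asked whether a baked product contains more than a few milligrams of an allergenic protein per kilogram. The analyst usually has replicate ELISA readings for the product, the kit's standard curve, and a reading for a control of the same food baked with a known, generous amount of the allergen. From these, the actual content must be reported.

Such readings arise from only the protein that is extracted and recognised after baking, and this fraction can shrink with concentration. For egg, it may be about 80% near 100 mg/kg but 35–40% at a few mg/kg, despite close replicates. Correcting with the concentrated control then reports about half the true amount. Evidence across kits and recipes is limited, so measure recovery locally. Bake a blank and references at 0.5, 1, 2 and 5 times the limit, based on finished mass, extract them with the samples, and interpolate content between the references bracketing each reading.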